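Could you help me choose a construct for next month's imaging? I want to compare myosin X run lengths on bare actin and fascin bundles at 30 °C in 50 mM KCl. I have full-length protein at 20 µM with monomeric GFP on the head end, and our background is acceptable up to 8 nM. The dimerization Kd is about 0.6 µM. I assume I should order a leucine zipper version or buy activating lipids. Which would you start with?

Start with the protein you already have, which should give enough runs without either purchase. At equilibrium, 8 nM would leave only about 2.5% of chains paired, but your stock is nearly 90% paired, and a fresh dilution starts from there. Nobody can read the decay time from the Kd, and a guessed rate is no reason to abandon the attempt. Some molecules will be active despite autoinhibition.

Timing matters most. Leave the protein at 20 µM while you attach the tracks and find focus. Only then dilute to 8 nM in buffer with 1 mM ATP, making any intermediate dilution in the same quick sequence, and load instantly. Do this again for each slide.

Expect runs of around three seconds, so collect a few minutes at 5–10 frames per second. We do not know how long the dimers last, so score runs per micrometer per minute in successive unbleached fields. Also try a tube diluted an hour earlier. If it gives fewer runs, that supports the idea that your movies rely on dimers surviving from the stock.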